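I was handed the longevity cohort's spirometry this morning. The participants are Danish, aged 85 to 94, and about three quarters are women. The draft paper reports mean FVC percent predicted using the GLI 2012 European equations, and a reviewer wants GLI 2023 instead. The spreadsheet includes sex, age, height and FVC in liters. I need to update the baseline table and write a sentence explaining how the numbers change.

Every woman here is past 78, roughly where GLI 2023 predicted FVC overtakes the 2012 European prediction at average height. Men cross near 91. So I should expect our mean to fall, although younger European adults gain.

I can't treat the pooled equation as an average of the old ones. It was refitted with group weights held constant over age, and apparently absorbed the European dominance of its oldest data. That explanation is unconfirmed, but I can check the direction. I'll compute both predictions for everyone, multiply each percentage by old prediction / new prediction, and summarize by sex and age.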